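Cells that escape a label are easily mistaken for cells that never qualified for it.

Cardiac researchers meet this soon after a mouse heart attack, when a fluorescent tag for activated repair cells misses most of them, probably because it comes on late. The supposedly inactive comparison group is then full of active cells.

Neuroscientists meet it when tracing young nerve cells to lower brain regions. Small dye injections miss the oldest cells, and filing everything undyed under another class can reverse which class seems to be born first.

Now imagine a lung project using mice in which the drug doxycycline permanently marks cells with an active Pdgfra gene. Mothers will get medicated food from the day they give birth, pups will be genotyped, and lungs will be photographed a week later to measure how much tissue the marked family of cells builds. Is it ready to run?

Here too, unmarked will be read as unrelated, so every miss shrinks the group under study. Lung cells that receive too little drug would have their work credited to others.

The plan needs one change. Newborns don't eat the food, and milk probably passes on too little medicine. Direct dosing is reported to work much better, though the evidence is thin. Inject each pup's abdominal cavity with 100 milligrams of doxycycline per kilogram of body weight on the day of birth, then keep its mother on the medicated diet. Check what fraction of cells making the Pdgfra protein are marked.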